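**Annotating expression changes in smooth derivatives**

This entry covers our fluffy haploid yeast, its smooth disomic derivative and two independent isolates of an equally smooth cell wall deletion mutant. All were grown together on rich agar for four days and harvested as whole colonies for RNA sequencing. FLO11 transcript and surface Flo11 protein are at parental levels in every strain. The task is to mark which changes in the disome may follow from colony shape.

A smooth control can mislead when it lacks Flo11. Deleting FLO11 changes many genes, including its own regulators, and so mimics variants that repress it, even where shape has little effect. Here every strain retains Flo11, so proceed with the ordinary comparison against the existing control.

1. Normalize without the extra chromosome, because its doubled dosage would distort the scaling.
2. Calculate log2 fold changes against the fluffy parent. In the disome, subtract one for genes on the extra chromosome to remove the expected doubling.
3. Confirm that the two deletion isolates agree, since either could carry an unrelated mutation.
4. Plot the control's changes against the disome's and inspect the strongest responders, because correlation alone does not show whether their sizes match.
5. Mark shared changes of similar size as candidate morphology effects. They remain candidates because any deletion can have side effects.
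6. Assign changes confined to the disome to other effects of its genotype, since a response to smoothness should also appear in the control.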